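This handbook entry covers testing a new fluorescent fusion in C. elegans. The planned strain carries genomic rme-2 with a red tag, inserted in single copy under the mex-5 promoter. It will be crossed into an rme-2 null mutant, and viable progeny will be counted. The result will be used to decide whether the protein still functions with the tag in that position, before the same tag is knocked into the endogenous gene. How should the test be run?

The claim being tested is that the tagged protein functions, and ordinary rescue answers that. Genomic rme-2 under mex-5 can give intestinal signal, which matters when someone wants to credit rescue to the germline alone. In that situation the gut must be compared with untagged controls, and the construct may need rebuilding. Here, restored fertility shows a working fusion whichever tissues contain it, so follow the standard procedure.

1. Cross the insertion into the null background and confirm that both loci are homozygous. A remaining wild-type allele would restore fertility and make a defective fusion look functional.

2. Grow the transgenic mutant, the mutant without the insertion, and wild type at the same temperature on the same food. The two controls define no rescue and full rescue.

3. Place L4 hermaphrodites on individual plates, using equal numbers for each genotype, and code the plates. Starting before egg laying captures the whole brood, and coding keeps expectations out of the counts.

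4. Move each mother to a fresh plate daily until she stops laying. This separates her from her offspring and keeps the plates countable.

5. Count the progeny that hatch and develop on each plate, and total them for each mother. Record mothers that are lost or die early, since an incomplete brood can resemble weak rescue.

6. Compare viable brood sizes across the three genotypes. Recovery toward wild type is good evidence that the fusion works. If recovery is poor, confirm that the oocytes contain the fusion before blaming the tag, because low expression can also prevent rescue.

7. Record the result as a test of fusion function, together with the tag position and linker, so that the knock-in can reproduce them. If the brood is restored, go ahead with the knock-in using that design.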